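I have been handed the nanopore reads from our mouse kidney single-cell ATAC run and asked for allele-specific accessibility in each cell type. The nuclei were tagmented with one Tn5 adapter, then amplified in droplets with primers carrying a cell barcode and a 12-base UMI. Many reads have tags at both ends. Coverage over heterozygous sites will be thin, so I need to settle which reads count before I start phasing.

With one adapter, I should expect most dual-barcode reads to repeat their UMI, perhaps four in five, though I will measure our share. Each strand's ends are complementary, so it probably folds back and copies its own barcode and UMI. These are normal products, and rejecting them as impossible coincidences could halve my allelic coverage. I will reverse-complement one tag, compare the UMIs with an error tolerance that shuffled pairs rarely meet, and let matching copies correct each other. Unmatched and single-barcode reads stay too. Before counting alleles, I will deduplicate by cell and insertion coordinates.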